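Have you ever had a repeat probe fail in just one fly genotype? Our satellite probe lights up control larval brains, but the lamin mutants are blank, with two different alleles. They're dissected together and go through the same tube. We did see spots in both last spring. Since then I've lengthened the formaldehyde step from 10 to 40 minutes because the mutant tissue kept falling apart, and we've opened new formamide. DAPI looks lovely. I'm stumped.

My best bet is the 40 minute fixation. A fix that works for controls can leave a mutant blank, even with an abundant repeat and a shared tube. Extra crosslinking probably hinders probe access and denaturation, and the mutant may have had less signal to spare. The formamide comes second, since a poor batch could push a weaker signal below detection. Less likely, the mutant stocks now share a chromosome carrying much less of that satellite.

Run both genotypes with 10 and 40 minute fixes, each with the current formamide and a trusted bottle. Include a probe for another satellite if you have one.

- If the short fix rescues the signal, return to 10 minutes at your usual formaldehyde concentration, and check that a similar fraction of nuclei shows signal in each genotype. Protect the fragile brains by moving them in mesh baskets or attaching them to polylysine slides.
- If the trusted formamide rescues it, switch to fresh deionised stock and freeze aliquots.
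- If only the second probe works throughout, check your target on mitotic chromosome squashes from the mutants, and recover backup stocks if it is missing.

If the tissue really needs the long fix, try an hour in 0.5% Triton and denature a few degrees hotter. Squashing after a brief fix in 45% acetic acid with about 2% formaldehyde is a dependable fallback, at the cost of 3D structure.

Before dissecting, look at an existing mutant slide with higher gain. Lamin loss can loosen heterochromatin, and a diffuse signal can look blank at control settings.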